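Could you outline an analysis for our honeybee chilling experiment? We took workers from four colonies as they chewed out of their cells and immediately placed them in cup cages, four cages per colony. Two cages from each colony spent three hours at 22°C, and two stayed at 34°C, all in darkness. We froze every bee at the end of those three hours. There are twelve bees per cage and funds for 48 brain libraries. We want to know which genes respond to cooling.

An ordinary comparison with replicated cages will serve you well. When workers have been caged for about a week or longer, some become forager-like while others stay nurse-like, and an uneven mixture can overwhelm a treatment's effect on brain expression. Those experiments call for classifying bees by cuticular hydrocarbons before selecting brains. Yours were frozen about three hours after emergence, before that split could develop, so you can proceed without the screening.

1. Draw three bees at random from each of the sixteen cages. Decide beforehand that only damaged tissue or poor RNA justifies a replacement, and draw replacements from the same cage.
2. Code the tubes so that the dissector does not know the temperature. Keep the heads frozen during dissection, and remove glands and retinal tissue consistently.
3. Extract RNA and check its integrity. Spread both temperatures and all four colonies across extraction days, library batches and sequencing lanes.
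4. Check read quality, map the reads, and count them by gene. Filter out genes with very low counts and normalize for library size and composition.
5. Inspect a principal component plot for failed libraries, possible label swaps and batch effects. Investigate unusual samples before deciding to remove any.
6. Fit expression ~ temperature + batch, with cage nested in colony as random effects. Temperature was assigned to whole cages, so you have eight replicate cages per treatment. Summing counts within each cage and blocking by colony is a sound alternative.
7. Control the false discovery rate at a threshold chosen in advance, such as 5%. Report fold changes with their uncertainty, and plot the leading genes by colony to see whether the direction is consistent.

You can read the resulting differences as the brain's short-term response to cooling in newly emerged workers.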